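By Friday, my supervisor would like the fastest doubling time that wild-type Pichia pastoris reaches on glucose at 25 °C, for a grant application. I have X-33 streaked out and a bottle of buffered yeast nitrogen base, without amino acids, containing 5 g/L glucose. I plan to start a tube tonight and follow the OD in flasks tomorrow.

Tonight's tube and tomorrow's flasks both need L-histidine at 40 mg/L. X-33 is only nominally wild type: its damaged His4 (C557G) slows growth without histidine, so this bottle alone would give too long a doubling time. I will sample hourly, divide ln 2 by the exponential slope of ln(OD), and check that 80 mg/L does not shorten the answer.

That number describes supplemented X-33, which still has over 70 other mutations handed down from GS115. If the application must say "wild type", I need to borrow Y-11430 (CBS7435) and measure that.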